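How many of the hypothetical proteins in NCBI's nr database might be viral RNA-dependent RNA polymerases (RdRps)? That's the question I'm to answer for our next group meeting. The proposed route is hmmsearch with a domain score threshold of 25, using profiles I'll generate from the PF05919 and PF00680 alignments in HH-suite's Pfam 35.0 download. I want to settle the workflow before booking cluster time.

Above all, I must score each hit against both an RdRp profile and a reverse transcriptase (RT) profile, and keep it only when RdRp comes out ahead. The original profiles, run at 25, bring back more RT-like proteins than anything else. Reporting the raw total could put me off by roughly tenfold.

I can get the competing profiles from the alignments I already have, since each contains RT-like sequences next to a distinct RdRp group. That blend is likely to be why the search strays, but the comparison is useful whatever the reason. I'll construct one tree per alignment and look for where the named RdRps fall, and where the maturases and group II intron proteins fall. Each of those groups then goes through hmmbuild separately.

I wouldn't be the first to do this, although I have no figure for the true RdRps it drops and no evidence that it beats a higher threshold.

Afterward I'll strike anything with a strong RT hit in BLAST or an RT-like core in PalmScan. The remainder is the candidate count I'll present.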